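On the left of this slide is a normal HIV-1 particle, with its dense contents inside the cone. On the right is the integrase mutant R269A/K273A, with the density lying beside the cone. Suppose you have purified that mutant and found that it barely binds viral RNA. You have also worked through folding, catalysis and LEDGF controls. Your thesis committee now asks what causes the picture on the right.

Before answering "RNA", ask who else uses those residues. The host protein INI1/SMARCB1 does, and this mutant, like K264A/K266A, damages both contacts comparably. None of your controls reports on that overlap. So put TAR and INI1 residues 183–304 into parallel binding assays, avoid saturation, and keep salt near 100 mM. Subtract the blanks and compare each signal with wild type. You may claim selectivity only if INI1 binding survives. When both are lost, as you should expect here, tell your committee that the surface matters and that this mutant cannot identify which partner is responsible.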